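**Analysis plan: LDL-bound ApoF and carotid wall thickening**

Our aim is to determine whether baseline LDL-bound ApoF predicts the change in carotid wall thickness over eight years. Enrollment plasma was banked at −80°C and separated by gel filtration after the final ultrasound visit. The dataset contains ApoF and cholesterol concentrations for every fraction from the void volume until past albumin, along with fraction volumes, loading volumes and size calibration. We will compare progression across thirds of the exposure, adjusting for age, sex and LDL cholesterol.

Define the exposure as (LDL-peak ApoF + 96 kDa-peak ApoF) divided by plasma volume loaded, summing concentration times fraction volume within each peak. Exclude the apparently stable 470 kDa HDL-associated pool. Over years at −80°C, most ApoF leaves LDL and elutes near 96 kDa, so LDL fractions alone would rank participants on a small remnant and could conceal an association with progression. Because exact individual recovery is unproven, label the exposure as reconstructed, check storage times across the thirds, and confirm that fresh plasma lacks the late peak.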